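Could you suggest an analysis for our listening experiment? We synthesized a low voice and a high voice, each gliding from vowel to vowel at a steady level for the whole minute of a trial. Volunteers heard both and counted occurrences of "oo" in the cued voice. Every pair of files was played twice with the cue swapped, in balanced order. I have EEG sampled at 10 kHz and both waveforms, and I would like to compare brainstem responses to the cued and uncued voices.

The standard approach is to deconvolve the whole recording, and its weakness appears when a voice pauses. Gaps of even half a second evoke attention-dependent cortical responses that smear across zero lag, so the EEG during them must be zeroed. Your voices never stop, however, so the standard approach is right. Keep all the EEG and deconvolve it against each voice's modeled auditory nerve firing rate. Correct for model latency, glance at the baselines, and compare wave V at 4–9 ms. Swapping cues on identical files has already ruled out stimulus differences.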